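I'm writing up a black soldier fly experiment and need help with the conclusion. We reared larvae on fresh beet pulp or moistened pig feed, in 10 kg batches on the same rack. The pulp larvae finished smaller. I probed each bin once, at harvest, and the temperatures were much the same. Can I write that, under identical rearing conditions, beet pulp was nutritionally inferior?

No, because a harvest reading cannot exclude earlier overheating. Moist feeds heat themselves at different times, and neighbouring bins can diverge by more than 20 °C before converging. Write instead: "Larvae were smaller on beet pulp. Temperatures before harvest were not recorded, so heat and nutrition both remain possible explanations."

To go further, repeat the experiment, probing every bin's core at least daily from filling and weighing larvae alongside. If the temperature curves agree throughout, your interpretation is stronger. If they differ, attribute the outcome to the feed together with the conditions it generated.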